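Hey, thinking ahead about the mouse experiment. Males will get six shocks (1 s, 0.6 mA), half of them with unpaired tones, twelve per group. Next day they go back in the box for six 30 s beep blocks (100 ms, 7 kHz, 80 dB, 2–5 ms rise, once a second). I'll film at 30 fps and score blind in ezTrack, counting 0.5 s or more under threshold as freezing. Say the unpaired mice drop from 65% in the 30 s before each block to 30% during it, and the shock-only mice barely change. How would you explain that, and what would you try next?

The score begins as fear of the box, which becomes immobility, then low pixel change, then runs of at least 15 quiet frames. At the first step, fear could instead become darting, lowering freezing without any relief. Shock-only mice argue against general sensitisation, although learned escape remains possible because thresholding discards the kind of movement.

At the last step, sharp beeps could trigger twitches that split freezing into fragments too short to count. However, a twitch of roughly 0.1–0.2 s leaves 0.8 s or more of countable stillness, reducing 65% only to roughly 52–59%. Reaching 30% would require interruptions of about half a second, largely confined to unpaired mice. That is unlikely at 80 dB when equally shocked controls barely respond.

The likeliest explanation is learned safety: the tones predicted shock-free periods and now inhibit contextual fear. The first check is to align raw motion to the beeps and inspect the videos, expecting sustained walking, rearing or grooming rather than jerks or darts. Next, pairing the tone with shock should produce slower fear acquisition in unpaired mice than in shock-only and tone-only groups, with the latter controlling for familiarity. Suppression of freezing to a separately conditioned cue would further establish conditioned inhibition.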